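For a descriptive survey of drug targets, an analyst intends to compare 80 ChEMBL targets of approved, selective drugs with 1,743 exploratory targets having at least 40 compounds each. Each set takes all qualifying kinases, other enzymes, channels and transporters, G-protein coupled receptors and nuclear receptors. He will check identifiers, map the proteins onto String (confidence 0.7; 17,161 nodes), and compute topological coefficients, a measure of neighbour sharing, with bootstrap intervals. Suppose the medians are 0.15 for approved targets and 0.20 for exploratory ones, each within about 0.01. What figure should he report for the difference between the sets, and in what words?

The subtraction gives 0.05, so the first thing to set beside it is the uncertainty. If each 0.01 is a 95% interval half-width and the estimates are roughly independent, they combine to about 0.014. The gap is three to four times that, and the unequal set sizes are already reflected in the bootstrap intervals.

You might wonder about class composition, since approved targets may be richer in receptors and exploratory ones in kinases. As a rough illustration, a 20 percentage point shift between classes whose coefficients differ by 0.1 would move the overall value by about 0.02. Explaining the whole gap would take something like a 50 point shift, although medians do not combine exactly this way. Composition could thus contribute, but he is describing sets that include all qualifying targets, and their class mix is part of what they are. It would become a confounder if he claimed that approval is associated with lower neighbour sharing within a class, which he has not set out to do.

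The same reasoning applies to connectivity. The coefficient tends to fall as a protein gains partners, and well-studied targets often have more String links. That may help explain the difference without making it wrong as a description of this network. Neither median is pressed against the limits of the scale.

He should report a difference of 0.05, in words such as: "In the String network at confidence 0.7, the median topological coefficient was 0.15 for 80 targets of approved, selective drugs and 0.20 for 1,743 exploratory targets. It was thus 0.05 lower for approved targets (approximate interval 0.035–0.065), or 25% below the exploratory median, indicating less neighbour sharing in this set." He can take the final interval directly from a bootstrap of the difference. No class adjustment is needed for that statement.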